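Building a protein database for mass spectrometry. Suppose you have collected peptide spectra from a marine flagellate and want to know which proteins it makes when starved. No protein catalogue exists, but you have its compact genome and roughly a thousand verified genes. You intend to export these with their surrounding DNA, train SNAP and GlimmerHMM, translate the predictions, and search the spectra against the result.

Peptides from exons missing from the database cannot be matched, so first settle how much surrounding DNA goes into training. This choice can rival a severalfold increase in training genes. Kilobase flanks may lower SNAP's exon recovery by up to about ten points, whereas GlimmerHMM changes little.

Train each finder on one fixed gene set with flanks of 250, 500 and 1,000 bases. Within reserved genes, divide exactly correct exons by reference exons for sensitivity, and by predicted exons for specificity. Translate predictions from each finder's own best model. The pattern is not widely tested, so trust your local check.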